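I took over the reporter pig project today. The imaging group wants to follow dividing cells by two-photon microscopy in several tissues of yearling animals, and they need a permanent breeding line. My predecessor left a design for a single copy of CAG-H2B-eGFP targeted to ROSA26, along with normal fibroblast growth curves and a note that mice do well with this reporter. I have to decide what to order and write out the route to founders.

The standard choice is a strong promoter at a safe harbor, but a safe site gives no protection from the protein made there. Pigs with randomly integrated CAG-H2B-eGFP can start life normally and then develop axonal degeneration, with lameness, tremor and ataxia, at three to five months. Neither growth curves nor healthy mice exclude this. Excess fusion protein is the probable cause, although that is unproven. Single-copy CAG at ROSA26 is untested in this respect, and I have no safe threshold to compare it with.

I'll use the beta-actin (ACTB) transcript to carry the reporter. That gives healthy breeders with roughly half the signal of the random CAG insertions. It is plenty for conventional fluorescence microscopy, and I'll confirm it on our instrument.

First, I need a Cas9 guide in the ACTB 3′ untranslated region that spares the coding sequence, stop codon and native polyadenylation signal.

Second, I'll order a circular donor with two arms of about 1 kb flanking the encephalomyocarditis virus internal ribosome entry site and porcine H2B-eGFP, so that actin and reporter are translated separately. It must lack a promoter, extra polyadenylation signal, drug marker and intact guide target.

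Third, I'll transfect fetal fibroblasts, sort the roughly 2% that glow around day four, and raise colonies from single cells.

Fourth, using primers outside the arms, I'll establish that both junctions are right and one allele remains wild type. Evenly labeled heterozygous colonies go to nuclear transfer, with no preference for the brightest.

Fifth, herd expansion waits until founders and offspring walk normally well beyond five months. Any affected animal gets brain, spinal cord and muscle pathology. Homozygote health is unknown, so I'll breed to wild types and budget for half carriers.

Finally, I'll match GFP to DAPI in frozen sections of every tissue we need. Paraffin sections lose their fluorescence and will require anti-GFP antibody.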